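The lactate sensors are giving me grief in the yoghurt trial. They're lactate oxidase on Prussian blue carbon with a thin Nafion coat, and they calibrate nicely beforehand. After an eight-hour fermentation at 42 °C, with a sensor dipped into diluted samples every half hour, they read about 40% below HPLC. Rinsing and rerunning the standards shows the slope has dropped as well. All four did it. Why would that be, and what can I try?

My best bet is milk protein and fat fouling the Nafion, which slows lactate diffusion and survives rinsing. Next is Prussian blue loss, since reducing peroxide generates hydroxide that attacks it. Enzyme inactivation comes third, unless the sensors sat warm or the diluted samples stayed acidic.

To distinguish them, compare a used and a fresh sensor by voltammetry in 0.1 M KCl, then with about 50 µM peroxide. Much smaller peak areas mean Prussian blue loss. Normal areas with a weak, sluggish peroxide response suggest fouling. If both tests look normal, suspect the enzyme.

For fouling, centrifuge and filter the samples, dilute further, and keep dips brief, rinsing immediately. A 10 kDa spin filter removes the remaining whey protein. To protect the Prussian blue, use potassium phosphate at pH 6 to 6.5 with 0.1 M KCl, and work near 0 V versus Ag/AgCl. For the enzyme, cool the samples, dilute in that buffer, and keep sensors at room temperature between readings.

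Next run, give one sensor only standards on the same schedule. If it holds steady, the yoghurt is responsible. Also bracket each sample with an L-lactate standard to correct for drift. Failing that, freeze clarified aliquots and measure them together on a fresh sensor.

Any remaining gap may be D-lactate from Lactobacillus bulgaricus, which ordinary HPLC counts but your enzyme misses.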